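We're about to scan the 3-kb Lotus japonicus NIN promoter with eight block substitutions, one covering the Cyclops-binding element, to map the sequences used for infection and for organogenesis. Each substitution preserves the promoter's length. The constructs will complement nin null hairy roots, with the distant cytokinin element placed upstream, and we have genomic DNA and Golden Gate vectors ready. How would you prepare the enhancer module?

People often fear that a scan will shift the spacing between promoter sites, but your equal-length replacements avoid that.

I would think harder about the part common to all eight constructs. A shared component that is only marginally sufficient makes the whole series oversensitive, so that sequences which merely assist a process can seem to be required for it.

For you, that component is the enhancer. If you clone about 1 kb around its conserved core, you will see some rescue and may consider it validated. But the block disrupting the Cyclops-binding element would then lose nodules as well as threads, and your map would wrongly mark it as essential for organogenesis. Nobody has established why longer flanks prevent this.

Make the module about 5 kb, amplifying from roughly 2.4 kb upstream of the 472-bp core to 2.2 kb downstream. This length rescues better and keeps nodules forming when that element is mutated, though it isn't a proven minimum. Test it with the intact promoter first, scoring threads and infected nodules separately, since good thread rescue can hide poor nodulation. Then run the scan, counting uninfected nodules too, and retest any block that abolishes both processes with a longer fragment.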